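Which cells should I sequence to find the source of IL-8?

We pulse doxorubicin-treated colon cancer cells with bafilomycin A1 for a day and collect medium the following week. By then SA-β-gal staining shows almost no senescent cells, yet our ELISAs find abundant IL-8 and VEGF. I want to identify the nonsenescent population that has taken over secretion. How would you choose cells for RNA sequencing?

Your senescent cells may still be there and secreting. SA-β-gal can remain nearly undetectable a week after bafilomycin, so define populations without it. In parallel dishes, count cells above 4C by DNA staining, and image for large, p21-positive cells that stay unlabeled after 24 hours of EdU. If they persist, sequence the large cells alongside the small cycling ones. Measure death too, since it can accompany raised IL-8. Evidence across cell lines is limited, so first verify that these markers agree with SA-β-gal in cultures given doxorubicin alone.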